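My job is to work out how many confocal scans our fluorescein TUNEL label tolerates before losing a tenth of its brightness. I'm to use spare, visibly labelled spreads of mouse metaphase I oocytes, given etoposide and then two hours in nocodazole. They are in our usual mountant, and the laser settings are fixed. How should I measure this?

These are enzyme-labelled specimens whose structure has been disturbed, and labels undercount wherever their sites are tucked away. In fact, this is the very combination that causes trouble. Damaged bivalents recovering without microtubules become disorganised, and can read lower than repairing controls while still broken, probably from poor enzyme access. Drug-only and immediate controls don't reveal it.

So these slides may well be under-labelled. But that could mislead me only if I converted brightness into numbers of breaks. I'm asking what fraction of the attached dye fades, and ends that were never labelled contribute to neither the first scan nor the last.

An ordinary bleaching series will do. I'll scan several spreads repeatedly, subtract background, divide each reading by that spread's first, and report when the average crosses 0.9.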